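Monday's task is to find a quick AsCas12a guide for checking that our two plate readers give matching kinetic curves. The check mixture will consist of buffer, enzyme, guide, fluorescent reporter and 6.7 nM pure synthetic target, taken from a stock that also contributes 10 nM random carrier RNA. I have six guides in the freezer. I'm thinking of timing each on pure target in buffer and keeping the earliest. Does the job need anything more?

I would distrust a buffer ranking if the check mixture held background DNA, since random DNA slows some AsCas12a guides severalfold more than others, generally sparing purine-rich seeds most. This mixture has none. Its carrier is RNA, and random RNA has little effect below 2 µM, which is two hundred times what I will have. Speed in buffer is therefore the right measure, and seed composition need not enter into my choice. I'll time the six guides in buffer and use the fastest on both readers.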